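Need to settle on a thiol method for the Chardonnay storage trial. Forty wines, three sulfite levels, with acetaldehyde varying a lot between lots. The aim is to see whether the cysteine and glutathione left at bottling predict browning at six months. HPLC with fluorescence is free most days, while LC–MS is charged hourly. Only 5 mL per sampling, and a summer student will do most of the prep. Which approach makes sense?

I'd use HPLC with fluorescence after monobromobimane derivatisation. It measures both thiols in very little wine, and the derivatives keep well enough for a student to batch the runs. Avoid OPA, since sulfite interferes.

As a starting point, mix 20 µL of freshly opened wine with 160 µL of 200 mM HEPES, pH 8.2, containing 5 mM EDTA, and 20 µL of 20 mM bimane in acetonitrile. Add the wine last, because thiols oxidise quickly at that pH. Leave for 20 minutes in the dark, acidify with methanesulfonic acid and freeze. Run on C18, with excitation at 380 nm and emission at 480 nm.

Your main risk is bias from the wines themselves. Sulfite consumes reagent and releases thiols from disulfides, while acetaldehyde binds both sulfite and thiols, especially cysteine. Before bottling, check spike recovery at the four extremes of sulfite and acetaldehyde, and confirm that doubling the reagent changes nothing.

That binding is reversible, so bimane may pull bound cysteine back out as it consumes the free form, even when recovery looks good. How much in wine is uncertain, so check a standard left overnight in deoxygenated model wine with and without acetaldehyde. Keep timing fixed and report the results as available thiols, since they may overstate the free amount.

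If recovery varies by lot, use standard additions. Pay for LC–MS with labelled standards only if cysteine is too low or coelutes with something.

Derivatise on bottling day, and include a frozen pooled derivative in every run. Record acetaldehyde and free SO₂ too, since either could explain an apparent link between thiols and browning at 420 nm.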